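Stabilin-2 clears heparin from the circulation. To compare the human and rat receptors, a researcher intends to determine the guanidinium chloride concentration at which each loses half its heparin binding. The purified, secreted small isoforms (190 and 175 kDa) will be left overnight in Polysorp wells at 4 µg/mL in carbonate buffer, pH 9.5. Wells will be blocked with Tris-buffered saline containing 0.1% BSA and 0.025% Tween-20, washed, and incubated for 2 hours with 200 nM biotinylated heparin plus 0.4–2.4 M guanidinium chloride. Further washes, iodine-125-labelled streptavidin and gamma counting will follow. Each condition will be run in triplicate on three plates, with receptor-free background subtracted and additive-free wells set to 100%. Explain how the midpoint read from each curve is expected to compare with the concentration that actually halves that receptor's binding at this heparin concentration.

The counts remaining after background subtraction measure heparin held by the receptor, so the guanidinium concentration giving 50% of the additive-free signal should be the concentration that halves binding.

That reading would fail if guanidinium removed the receptor from the plastic. Lost protein would look like lost binding and move the midpoint to a lower concentration, and receptor-free wells would not reveal it. To matter, though, a substantial share of the coat would have to come off at or below the concentration that disrupts binding.

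This is unlikely here. Proteins of 175–190 kDa left overnight on hydrophobic polystyrene attach through many contacts and are very difficult to remove, and loosely held molecules will mostly have gone during blocking and washing with Tween. Heparin binding, by contrast, relies heavily on charge pairing, which guanidinium chloride weakens simply by acting as a salt. Binding should therefore give way well before the coat does. Any slight stripping near 2.4 M would mainly affect the tail of the curve, where little signal remains. The guanidinium is also washed away before streptavidin is added, so it cannot interfere with detection.

Each midpoint should therefore match, within experimental error, the concentration that actually halves that receptor's binding at 200 nM heparin. The human and rat values can be compared directly, with the higher midpoint identifying the interaction more resistant to guanidinium.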